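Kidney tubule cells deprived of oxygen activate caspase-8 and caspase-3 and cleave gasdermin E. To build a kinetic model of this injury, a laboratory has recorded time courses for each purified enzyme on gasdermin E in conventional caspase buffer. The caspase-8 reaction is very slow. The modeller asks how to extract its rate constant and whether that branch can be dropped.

Begin with what produces the band. When substrate is well below Km, each intact molecule is cut at rate k × E, where k is kcat/Km and E is active enzyme concentration. The uncut fraction after time t is therefore 1 − f = exp(−k × E × t), giving k = −ln(1 − f)/(E × t).

However, k varies with pH. Changing dose or time in one buffer merely remeasures one value, while oxygen-deprived cells can acidify and operate at another. Caspase-8 cleaves gasdermin E appreciably better at pH 6.5 than in conventional buffer, and it seems to bypass caspase-3 when cells acidify. The evidence is scant and supplies no rate constants, so the model needs its own.

Incubate 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5, sample at 0, 30 and 120 minutes, and calculate each k. Measure intracellular pH during oxygen deprivation and use the matching value. Finally, since both caspases cut at Asp270 and feed one band, deplete each separately before dropping either branch.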